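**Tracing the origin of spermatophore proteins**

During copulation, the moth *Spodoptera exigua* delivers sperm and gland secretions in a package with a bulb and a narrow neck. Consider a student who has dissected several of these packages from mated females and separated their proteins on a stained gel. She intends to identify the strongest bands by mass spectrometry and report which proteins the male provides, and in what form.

Some bands may be female in origin, even after rinsing. Dissection is avoidable, however, because an interrupted male still builds a complete spermatophore. The student should let virgins mate for five minutes, part them carefully, and wait for the isolated male to finish before collecting and snap-freezing his product. She should extract with protease inhibitors and run virgin accessory glands alongside, since cleavage persists without the female and points to male enzymes. The purity of such samples has not been measured, so natural spermatophores and virgin female tracts also belong on the gel.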